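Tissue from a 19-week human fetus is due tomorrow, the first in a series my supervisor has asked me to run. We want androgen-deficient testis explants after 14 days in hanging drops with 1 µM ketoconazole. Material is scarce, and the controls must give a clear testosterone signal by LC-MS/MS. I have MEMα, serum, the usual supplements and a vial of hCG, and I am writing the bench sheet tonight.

My instinct is to add hCG everywhere as insurance, but that could erase the contrast I need. Extra drive on the Leydig cells may counteract an incomplete enzyme block. Even at 19 weeks, unstimulated controls should release plenty of testosterone into a fortnight's pooled medium.

So the sheet will specify supplemented MEMα with 10% serum and no gonadotropins. Vehicle and ketoconazole drops both get 0.1% DMSO. The vial is for a third set, at 1 IU/mL, to prove the tissue can respond. I will place 1 mm³ pieces in 40 µL, renew the medium fully every two days, and combine each piece's collections.

For testosterone and androstenedione, the percentage fall is 100 × (1 − treated/mean of that fetus's controls), with paired testing once the series is complete. A testosterone fall of a third or slightly more is realistic, and I must confirm it before trusting other endpoints.

Other labs have had mixed outcomes, so I will check locally by giving a few pieces hCG and ketoconazole together.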